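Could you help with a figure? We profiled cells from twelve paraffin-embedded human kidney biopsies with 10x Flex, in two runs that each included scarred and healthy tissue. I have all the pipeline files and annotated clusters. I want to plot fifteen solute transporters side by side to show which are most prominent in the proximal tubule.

Your bars will partly reflect how many probes work for each transporter. Flex sums about three per gene, but they can differ more than a hundredfold, so one may supply almost everything. That alone could put equally abundant transporters threefold apart. Here is my plan.

1. Restrict the raw probe-by-barcode matrix to called cells, pooling scarred and healthy samples.
2. Take each probe's mean, zeros included, and divide it by the highest mean for its gene. Study these ratios before plotting anything, but distrust them for barely detected transporters.
3. Remove probes below 0.2, using one list for both runs. Keeping about two per gene would be unsurprising. The cutoff is a rule of thumb, so try 0.1 and 0.3 too.
4. Confirm that dominant probes mark the expected nephron segments and that removed ones don't mark a rare population.
5. In each cell, divide the gene's retained counts by its number of retained probes, then normalize.

Draw the figure from default sums as well and flag disagreements, because averaging has no demonstrated accuracy advantage. Neither version measures absolute abundance.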